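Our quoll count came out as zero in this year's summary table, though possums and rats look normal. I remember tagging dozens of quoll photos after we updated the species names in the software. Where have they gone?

Most likely the quoll records are still there under the new name, while the summary is looking for the old one. Back up the project, then export all this year's records unfiltered and count them by species name. Find one photo you know shows a quoll and see how it appears in that export.

- If it has a new or slightly different name, update the species list, lookup table or formula behind the summary. Check capitals, trailing spaces and common versus scientific names. If the software now has two quoll entries, merge them.
- If its species is blank or unknown, the renaming probably broke the link to the species list. Restore that entry or reassign the records in bulk.
- If it is tagged in the software but missing from the export, check whether the tags need saving, approving or writing to the image files.
- If it looks entirely correct, the summary is probably using an older export or a saved filter. Refresh it and make sure the new name is ticked.

If the tags have gone from the photos too, look in a backup or another copy of the project before retagging. Once it is fixed, check that the summary accounts for every exported record, as other renamed species may have dropped out too.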